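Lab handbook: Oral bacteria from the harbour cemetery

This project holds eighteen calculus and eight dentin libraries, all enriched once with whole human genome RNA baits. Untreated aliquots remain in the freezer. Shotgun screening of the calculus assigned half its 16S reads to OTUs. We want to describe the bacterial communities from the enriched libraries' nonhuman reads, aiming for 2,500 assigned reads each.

1. Forecast assigned reads as captured 16S reads × shotgun assignment rate × r, the captured-to-shotgun ratio of assignment rates. Use r = 0.5 for calculus, because capture can halve assignment without lowering the 16S proportion. Neither human content under 1% nor longer human fragments rules this out.

2. Order twice the shotgun depth. Our target needs 10,000 calculus 16S reads, although screening suggests 5,000. For dentin, use r = 0.15–0.3 and accept that profiling may be impractical.

3. Sequence several untreated aliquots beside their enriched partners and process them identically, because these factors have narrow support from one protocol. Log 16S proportion and assignment rate separately, then update r.

4. Examine duplication before buying more reads, since capture can raise it enormously. If assignment has dropped, search the rejects for host matches, low complexity, and chimeras, as the cause is unknown.

5. Rarefy according to assigned counts, so that pairs are compared at equal usable depth. Expect similar phylum proportions. Finer ranks, diversity, and function each need validation before you pool library types.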